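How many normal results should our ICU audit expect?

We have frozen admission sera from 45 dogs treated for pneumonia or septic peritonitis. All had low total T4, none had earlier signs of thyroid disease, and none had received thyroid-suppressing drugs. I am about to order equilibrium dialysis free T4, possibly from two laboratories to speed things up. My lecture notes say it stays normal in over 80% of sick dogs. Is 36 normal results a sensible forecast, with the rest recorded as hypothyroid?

Forecast roughly 18 to 44 until you have local figures. Your lecture figure counts dogs with normal total T4, which almost all have normal free T4, so it overstates the rate among those with low total T4. In euthyroid dogs like yours, allow for 41% to 97%. The evidence is thin and conflicting, and nobody has isolated why, so check what holds locally.

1. Choose one laboratory. The same sera can give very different proportions under different measurement conditions. Record the kit and reference interval, and thaw samples only once.

2. Ask that laboratory how often free T4 is normal in sick euthyroid dogs with low total T4. This will improve your forecast most. Request ICU cases, since free T4 tends to fall as illness worsens.

3. If it offers only totals for all sick dogs, use p = 1 − f/t, with f the fraction with low free T4 and t the fraction with low total T4. If f were 0.16 and t were 0.40, you would expect 60% normal, despite 84% overall. This assumes that high results are rare and low free T4 always accompanies low total T4.

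4. Pilot a few samples if you can.

5. Mark borderline results. Multiply the lower reference limit by the coefficient of variation near it. A limit of 10 pmol/L and a CV of 10% make shortfalls under 1 pmol/L borderline.

6. Do not record the remainder as hypothyroid, because illness alone can lower both hormones. Look for normalisation after recovery, two to four weeks after discharge, and recall survivors who missed that visit. List dogs without follow-up as unconfirmed.

7. Report the proportion normal among confirmed euthyroid dogs, using one admission sample each and an exact binomial interval.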